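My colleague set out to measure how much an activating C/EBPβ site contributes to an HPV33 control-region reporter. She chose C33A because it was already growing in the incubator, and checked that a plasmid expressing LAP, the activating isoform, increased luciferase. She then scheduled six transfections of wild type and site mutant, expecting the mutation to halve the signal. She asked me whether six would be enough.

A mutation can remove only the activation that the host provides. In C33A, I would expect a ratio near 1 however often she repeats it, even if HeLa would show a fourfold drop. Scarcity of the SWI/SNF ATPases BRM and BRG1 may be responsible. Her LAP response could be indirect, so it does not validate the host. Because reports are mixed, she should first compare both constructs and a known activating-site mutant in C33A and HeLa, then plan replication where that control loses activity.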